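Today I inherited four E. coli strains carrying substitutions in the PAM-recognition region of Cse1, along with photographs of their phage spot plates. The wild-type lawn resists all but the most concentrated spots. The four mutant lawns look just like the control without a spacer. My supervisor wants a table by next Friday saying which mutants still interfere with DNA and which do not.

Writing "inactive" four times could mislabel mutants that are merely weak. Plaques can hide partial defence, presumably because infection keeps repeating, so I need to count plasmid establishment instead.

I'll induce first, prepare three competent batches per strain, and electroporate target, escape and empty plasmids separately. My score is log10(empty/target efficiency), minus the no-spacer score. Wild type should approach 2, and escape should match empty.

Any reproducible, target-specific drop earns "active". I'll write "undetectable" only when the confidence interval covers zero and excludes about threefold, a provisional limit. Anything ambiguous gets repeated.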